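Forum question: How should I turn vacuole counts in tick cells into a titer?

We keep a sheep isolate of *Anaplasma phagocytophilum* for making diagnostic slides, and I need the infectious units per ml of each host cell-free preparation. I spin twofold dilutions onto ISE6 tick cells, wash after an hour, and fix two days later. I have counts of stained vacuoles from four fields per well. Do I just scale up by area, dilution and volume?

Best answer: That works only if no vacuole has emptied, so first find when release starts. Transfer supernatants hourly from a washed, infected culture onto fresh cells, and note the earliest sample that infects them.

Release erases the original vacuoles and seeds small new ones. In RF/6A cells it starts at about 18 h, and counts at 26 h can be roughly fourfold too low. Those figures rest on one strain, so they cannot set your schedule or correct your counts.

Repeat the titration with fresh inoculum. About two hours before release begins, once vacuoles are countable, add chloramphenicol to 105 µM (34 µg/ml) in every well and leave it until fixation. Exit requires bacterial protein synthesis, so the drug holds the bacteria inside. In RF/6A cells, you would dose at 16 h and fix at 24 to 26 h.

Confirm that your vacuoles stay full and that counts halve with each dilution. Then multiply the mean count per field by the well-to-field area ratio and the fold dilution, and divide by the inoculum volume in ml.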